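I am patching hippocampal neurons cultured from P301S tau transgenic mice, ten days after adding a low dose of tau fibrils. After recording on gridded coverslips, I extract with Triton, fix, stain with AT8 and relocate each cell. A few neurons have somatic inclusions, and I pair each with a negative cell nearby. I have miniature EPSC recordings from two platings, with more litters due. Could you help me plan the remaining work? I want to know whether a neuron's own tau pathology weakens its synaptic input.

First, stain seeded and unseeded P301S coverslips without extraction. Fix in detergent-free 4% paraformaldehyde, permeabilise afterwards, and label for AT8 and a neuronal marker. Low-dose seeding can produce widespread diffuse and punctate staining that Triton extraction hides, so both cells in your pairs may be affected. If a fraction f of controls is equally impaired, you measure only (1 − f) times the true effect. The evidence is thin and labs' results are mixed, so let this pilot decide.

1. Record from seeded and unseeded cultures of both P301S and wild-type neurons.
2. If AT8 separates the pilot cultures, stain recorded coverslips the same way, and extract sisters to confirm insoluble aggregates. If it does not, as can happen with viral overexpression, score inclusions blind using MC1, pFTAA or extraction, and skip steps 4 and 5.
3. Image somata and neurites sensitively enough to catch faint signal, adding a lower exposure for inclusions. Use identical settings across conditions.
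4. Set thresholds for somatic intensity, neuritic intensity and puncta density from identically processed, unseeded P301S neurons. Their 95th to 99th percentiles are unvalidated but reasonable starting points.
5. Blind to the recordings, score cells as inclusion-bearing (dense somatic aggregates), early-pathology (diffuse or punctate signal above baseline without inclusions) or apparently unaffected (within baseline in the soma and all traceable processes).
6. Compare classes within coverslips. If the pilot succeeded, also analyse the currents against continuous AT8 burden.
7. Check that conclusions survive other thresholds and that negative neighbours function like unseeded P301S cells. A deficit could reflect undetected pathology or network effects.

If the pilot shows few negative neurons, reduce the dose or incubation time. Failing that, use unseeded cultures as your reference, accepting that this cannot establish cell autonomy. Treat your existing pairs as provisional, and any link between early staining and weaker input as correlational.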